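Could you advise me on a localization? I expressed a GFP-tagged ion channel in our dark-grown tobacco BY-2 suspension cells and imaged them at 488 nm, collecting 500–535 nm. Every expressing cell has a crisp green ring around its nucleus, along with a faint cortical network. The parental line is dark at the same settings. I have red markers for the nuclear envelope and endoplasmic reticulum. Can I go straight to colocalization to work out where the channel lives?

Yes, go ahead. Green rings need lifetime or spectral verification when they surround chloroplasts, whose autofluorescence can imitate a labeled envelope. Your dark-grown BY-2 cells have no chloroplasts, so you can read this nuclear ring as GFP.

Coexpress each red marker with the fusion, acquire the colors sequentially and draw intensity profiles across the nuclear rim in modestly expressing cells. Because the reticulum is continuous with the nuclear envelope, compare the rim-to-network brightness ratio of your channel with that of the reticulum marker. A consistently higher ratio supports nuclear envelope enrichment.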